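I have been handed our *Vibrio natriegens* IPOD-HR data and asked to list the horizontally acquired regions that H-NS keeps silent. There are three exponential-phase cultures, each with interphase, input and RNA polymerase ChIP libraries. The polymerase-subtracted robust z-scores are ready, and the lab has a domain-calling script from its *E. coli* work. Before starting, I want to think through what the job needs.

Silencer-bound DNA can be depleted from the interphase. In *V. cholerae*, AT-rich foreign regions overlapping H-NS often score negative, while positive domains are GC-richer and enriched for metabolic genes. Our script seeks only enrichment, so it could give me a believable list that omits much of what I want.

I will smooth the scores over 256 and 512 bp. Wherever the 512 bp track's median across at least 1,024 bp exceeds the 256 bp track's 90th percentile, I will seed a domain and extend it while that holds, stopping at zero crossings. Then I will multiply the scores by −1, recompute the threshold and make a second list.

Subtracting polymerase can dig troughs at busy genes, so my negative domains must already be depleted in IPOD versus input. Both lists need low polymerase occupancy, agreement among cultures and adequate uniquely mapped input.

Before filtering on composition, I will test each list for AT content and mobile elements with length-preserving permutations. I expect H-NS in the negative class, but that rests mostly on binding overlap in another species. These remain candidates until ChIP or a deletion supports them.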